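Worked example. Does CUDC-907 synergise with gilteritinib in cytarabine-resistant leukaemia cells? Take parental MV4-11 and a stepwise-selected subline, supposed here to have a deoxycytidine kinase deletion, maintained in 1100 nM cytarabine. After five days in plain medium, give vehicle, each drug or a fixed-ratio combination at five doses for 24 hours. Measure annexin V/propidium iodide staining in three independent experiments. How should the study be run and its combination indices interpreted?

The five-day washout is worth considering first, since resistance based on reversible adaptation can fade. Your subline, however, has lost deoxycytidine kinase, which it needs to activate cytarabine, and a deleted gene will not return. Sensitive cells would have to take over the culture, but they should be very rare after maintenance in 1100 nM drug, and five days allows only roughly three to five doublings. The washout should preserve resistance while removing cytarabine as a third drug. A parallel cytarabine dose-response will document that.

A more practical concern is that combination indices become unreliable if either single agent barely kills. Gilteritinib may give modest apoptosis at 24 hours, leaving its equivalent dose extrapolated. This could distort the exact index, but is unlikely to invent a large excess of killing, and a pilot will identify usable ranges.

I would run the study as planned, with both lines in log phase at equal density and with matched DMSO. Use five twofold dose steps, keeping the same drug ratio in both lines and testing each drug alone at its combination concentrations. Collect all cells and count everything annexin V-positive, whether or not it takes up propidium iodide. Calculate the fraction affected as (treated − vehicle)/(100 − vehicle), using percentages, and fit each experiment separately.

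Report Chou–Talalay indices with their uncertainty at effect levels you actually observed, preferably between about 0.2 and 0.9. Values consistently below about 0.9 indicate synergy, 0.9–1.1 approximate additivity, and higher values antagonism. If one drug is nearly inactive, describe potentiation instead. Show absolute killing too, because equal indices need not mean equal sensitivity. Indices clearly below one in the subline would support synergy in cytarabine-resistant cells, specifically this kinase-deficient model, without implying that cytarabine sensitivity has been restored.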